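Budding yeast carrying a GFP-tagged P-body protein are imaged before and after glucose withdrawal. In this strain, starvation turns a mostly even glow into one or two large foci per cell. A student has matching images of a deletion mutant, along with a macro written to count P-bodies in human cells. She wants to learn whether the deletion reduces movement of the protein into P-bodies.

Start with what makes the image. Suppose a cell has N foci of average area a and mean brightness I. The fluorescence within them is N × a × I.

Recruitment can therefore change three factors, and the macro records only N. Starvation takes N from about zero to one or two, so the control looks convincing. Beyond that, protein mostly enlarges or brightens existing foci. A mutant recruiting half as much could have exactly the same N.

To recover size, measure A = N × a by summing the focus areas in each cell, with size limits that admit the biggest foci.

Brightness also depends on reporter abundance. Since mean fluorescence C in the remaining cytoplasm shares that dependence, R = I/C approximately cancels it.

The student should thus compare A and R between strains across independent cultures. When N is zero, A is zero and R is undefined, so she must also report the frequency of such cells.

This argument does not validate the measures in yeast. She can test whether a milder stimulus produces intermediate values.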